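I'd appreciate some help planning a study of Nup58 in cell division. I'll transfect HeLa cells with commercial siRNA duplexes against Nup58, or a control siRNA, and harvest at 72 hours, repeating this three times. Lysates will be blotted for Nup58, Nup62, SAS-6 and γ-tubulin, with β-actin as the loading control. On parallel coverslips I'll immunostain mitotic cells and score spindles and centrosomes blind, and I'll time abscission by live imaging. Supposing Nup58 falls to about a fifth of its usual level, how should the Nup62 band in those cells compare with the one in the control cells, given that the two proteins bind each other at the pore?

The siRNA removes Nup58 message, so any effect on Nup62 should come mainly through protein stability. Nup58, Nup54 and Nup62 form a coiled-coil complex in the central channel, and subunits of such complexes are often degraded faster when a partner is missing. Seventy-two hours covers roughly three HeLa divisions, enough to dilute the old pores substantially and let that loss show on a blot.

Nup62 is only partly dependent on Nup58, however. It can still bind Nup54, and a separate pool sits with Nup88 and Nup214 on the cytoplasmic side of the pore. A whole-cell lysate also counts any Nup62 that has left the pore but remains intact. There is therefore no reason for the two bands to fall in proportion.

Could the duplexes lower Nup62 or SAS-6 directly? That would require a sequence match in those particular transcripts. Binding between proteins does not imply similar messages, and commercial duplexes are normally screened against extensive matches to other genes. A short seed match can cause some repression, but there is nothing here to suggest one in either target, so it does not alter the prediction.

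For the comparison, load within the linear range, normalise Nup62 to β-actin, and express each knockdown relative to its own control across the three experiments. That matters because a modest change is easily hidden by a saturated actin band.

With Nup58 at about a fifth of normal, I would expect the Nup62 band to run at its usual position and probably be somewhat weaker than in the control, while remaining clearly visible and falling much less than Nup58. The size of the drop cannot be calculated from the interaction, and it could be slight.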